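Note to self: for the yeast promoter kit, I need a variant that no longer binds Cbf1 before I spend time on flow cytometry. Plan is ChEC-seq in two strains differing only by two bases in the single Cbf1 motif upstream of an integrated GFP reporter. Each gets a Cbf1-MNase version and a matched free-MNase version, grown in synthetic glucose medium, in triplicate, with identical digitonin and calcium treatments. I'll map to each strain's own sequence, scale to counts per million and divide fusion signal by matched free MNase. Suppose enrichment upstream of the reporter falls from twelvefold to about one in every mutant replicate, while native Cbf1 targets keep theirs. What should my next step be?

Two bases have changed, enrichment drops from twelvefold to about one in every replicate, and native targets keep their signal. Those targets tell me the fusion is expressed and cutting in the mutant, so failed permeabilisation or calcium activation can't explain the loss.

ChEC reads cleavage, which depends on accessibility as well as binding. A single free-MNase control would assume the chromatin is the same in both strains, and that could fail here because Cbf1 helps exclude nucleosomes. However, each strain has its own control, so a promoter that closes should be reflected in its own denominator. The correction needn't be perfect, and closure after destroying the motif would most naturally follow from losing Cbf1 anyway.

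Could the ratio collapse because the denominator rose? That would require roughly twelve times more free-MNase cutting with Cbf1 still bound, which is hard to imagine from two bases. MNase does have sequence preferences, but the fusion and free enzyme share them, and cleavage is spread over flanking DNA that hasn't changed.

Counts per million can mislead when binding shifts across the genome, but one altered site contributes very little to the library total. Mapping to each strain's own sequence removes the mismatch penalty. If the promoter also has a native copy, misassigned reads should tend to preserve enrichment in the mutant, so they wouldn't readily produce this result.

That leaves the detection limit. A ratio near one cannot exclude occasional weak occupancy, but a kit part needs binding reduced to background under its working conditions, and that is what I would have measured. Another binding assay would have its own floor and would be unlikely to change my choice.

I'll accept the variant as having no detectable Cbf1 binding and move on to flow cytometry, comparing it with the intact promoter in the same synthetic glucose medium. My one precaution is to use strains without either MNase construct, so expression reflects untagged Cbf1. I'm confident about the loss of binding, though its effect on GFP remains open.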